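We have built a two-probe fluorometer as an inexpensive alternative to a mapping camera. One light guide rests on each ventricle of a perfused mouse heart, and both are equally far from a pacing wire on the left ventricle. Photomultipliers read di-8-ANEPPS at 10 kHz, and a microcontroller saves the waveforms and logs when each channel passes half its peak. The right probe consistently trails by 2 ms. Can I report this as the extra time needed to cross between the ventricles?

You cannot yet, because your instrument could give that reading with no extra travel time. Like a camera, a light guide collects fluorescence from below the surface. Over the thin right wall, this probably includes the septum, and left ventricular pacing often produces a rapid rise topped by a gradual one. Half of the combined peak is then reached around 2 ms after local activation.

Plot both saved channels with minimal smoothing, and look for that gradual second stage on the right. Then differentiate both with a Savitzky–Golay filter, widening the window only until the peak is stable. Check that each peak belongs to the initial rapid rise, and subtract the left peak time from the right. Report this interval beside the original, remembering that roughly half the artifact can survive.

Support for these magnitudes is slim, and your optics may give different ones. Put a unipolar electrode beside each probe and subtract its steepest downstroke time from the optical time. A uniform upstroke should agree closely. If the right channel has two stages, claim a crossing delay only when the electrodes show it too.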